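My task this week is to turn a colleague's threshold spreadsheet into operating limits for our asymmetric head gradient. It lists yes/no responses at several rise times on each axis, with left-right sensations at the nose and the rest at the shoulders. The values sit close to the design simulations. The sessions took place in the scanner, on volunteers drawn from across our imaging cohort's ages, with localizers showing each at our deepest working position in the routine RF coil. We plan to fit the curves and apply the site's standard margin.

The nose entries make me pause over where these numbers came from. A left-right threshold can be badly overestimated when it is carried over from a bench, where heads may lie a little footward unnoticed, or taken from people older than those who will be scanned. That axis is particularly sensitive to both, and agreement with simulations would not reassure me.

Here, though, it was measured in the scanner, at an imaged working depth, in people of the right ages. The test conditions are already the conditions of use. I have no reason to repeat the sessions or put an extra penalty on left-right.

I will go ahead with the ordinary logistic fit for each axis, leaving in anyone who felt nothing at the hardware maximum. With zero-to-peak rise time τ and amplitude G, that is logit(P) = β0 + β1τ + β2G, giving a cohort median of G50 = −(β0 + β1τ)/β2. Half of people feel that level, so I will apply our standard margin as planned and write up the table.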